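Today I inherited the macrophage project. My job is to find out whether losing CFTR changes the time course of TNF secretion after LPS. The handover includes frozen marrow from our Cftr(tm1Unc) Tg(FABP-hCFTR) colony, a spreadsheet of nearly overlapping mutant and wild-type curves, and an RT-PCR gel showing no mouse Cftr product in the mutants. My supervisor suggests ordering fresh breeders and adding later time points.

Macrophages from this strain transcribe the human rescue gene, at roughly the level of Cftr in normal mouse macrophages, despite its gut promoter. So my gel answers only half the question, and those overlapping curves cannot tell me CFTR is dispensable.

Would new breeders help? Probably not, since the expression isn't peculiar to one colony. Later sampling would still leave CFTR in both groups.

I'll differentiate some marrow, treat the RNA with DNase, and run a human CFTR assay beside one targeting the disrupted mouse region. I need wild-type macrophages and CFTR-positive human epithelium as positive controls, plus tubes without reverse transcriptase. My antibody must recognize both species too.

For the real time course, I'll request transgene-free nulls and wild-type littermates, then verify their cells likewise. F508del mice could work if they aren't gut-corrected, but they can retain RNA and protein, so I'd need a functional test.

I shouldn't claim the transgene explains the curves, because rescue is only plausible. I'll label the spreadsheet "mouse Cftr absent, human CFTR probably expressed."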